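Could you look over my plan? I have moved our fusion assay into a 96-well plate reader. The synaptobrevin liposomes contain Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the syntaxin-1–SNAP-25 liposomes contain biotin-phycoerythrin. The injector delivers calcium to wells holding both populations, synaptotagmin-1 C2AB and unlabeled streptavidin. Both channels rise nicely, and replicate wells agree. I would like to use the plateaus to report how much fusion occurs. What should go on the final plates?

Add wells with the probes reversed. With C2AB, both plateaus can depend strongly on which population carries which probes, and neither replicates nor external streptavidin will expose that. Make syntaxin-1–SNAP-25 liposomes with the lipid dyes and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. Match them to your originals in lipid concentration, protein incorporation, size and probe spectra. Run both pairs on every plate, using independent preparations, and report each separately. If they differ beyond preparation variability, neither plateau, nor their average, measures the extent of fusion. If they agree, calibrate the signals before quoting an extent.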